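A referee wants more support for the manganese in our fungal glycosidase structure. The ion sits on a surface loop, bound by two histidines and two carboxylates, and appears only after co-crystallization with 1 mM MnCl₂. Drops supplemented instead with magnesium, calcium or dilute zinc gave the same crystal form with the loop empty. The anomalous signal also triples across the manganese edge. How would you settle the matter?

I would look for zinc in the manganese-grown crystals. Your tripling shows that manganese is there, but an equal blend with zinc would triple too. The zinc-only drop cannot settle it, because a site that stays empty in dilute zinc may still take up stray zinc when MnCl₂ is present.

1. List candidate metals from emission spectra at about 12 keV, using crystals with and without MnCl₂.
2. Scan their edges, including zinc regardless. Collect low-dose data on either side of each from one crystal, using 6.50/6.60 keV for Mn and 9.60/9.70 keV for Zn.
3. From anomalous maps with matched phases and resolution, obtain A = f″(S) × site peak / mean sulfur peak. Use f″(S) values of 0.8 and 0.4 for those respective pairs.
4. Estimate each occupancy as the change in A divided by 3.4.
5. Grow crystals with 10 µM ZnCl₂ plus 1 mM MnCl₂, and check that zinc's relative signal increases.

If your original crystals jump at both edges, tell the referee that the site is shared and the proportions are rough. This will not reveal where the zinc came from or which metal binds in the fungus.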